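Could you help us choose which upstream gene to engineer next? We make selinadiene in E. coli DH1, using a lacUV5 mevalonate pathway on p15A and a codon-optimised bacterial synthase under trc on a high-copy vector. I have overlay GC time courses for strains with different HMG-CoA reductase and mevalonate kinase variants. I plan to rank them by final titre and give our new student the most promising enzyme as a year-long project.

First make sure those titres reflect precursor supply. Your trc construct may provide so little synthase that every strain meets the same ceiling. Surplus farnesyl diphosphate (FPP) also inhibits mevalonate kinase, so a shortage at the last step can look like an upstream defect.

1. Transfer the synthase alone to a ColE1-type T7 vector, and move into DH1(DE3) for its T7 RNA polymerase. This is the change that matters most. Retain your moderate p15A pathway.

2. With one upstream variant, compare T7 and trc in that host at several IPTG levels, sampling on days one, two and three. Titre could triple, but few synthases have been tested and yours may respond weakly.

3. Assay soluble synthase and FPP if possible. If enzyme and titre rise while FPP falls, your original strains were synthase-limited, so repeat the ranking with T7.

4. Choose the project afterwards. Persistently high FPP argues for work on synthase folding or catalysis. Low FPP without extra product justifies looking upstream, once you have considered expression burden.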